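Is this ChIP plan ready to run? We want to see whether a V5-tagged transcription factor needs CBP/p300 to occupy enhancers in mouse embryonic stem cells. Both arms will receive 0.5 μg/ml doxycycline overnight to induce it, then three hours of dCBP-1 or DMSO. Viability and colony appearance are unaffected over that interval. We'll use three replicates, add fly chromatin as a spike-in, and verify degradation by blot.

Best answer: Toxicity is the obvious objection, but your cells tolerate the treatment. What I'd question is that the perturbation could act on the means of measurement as well as on its object. When that happens, the reading blends two effects. In Raman microscopy of liquid crystals, an electric field turns the molecules but also distorts the focus, so intensity changes can exaggerate differences in turning between depths.

Your mechanism would be different, but the logic carries over. You are disturbing transcription while relying on it to supply the V5 protein. If supply goes up, weaker binding could yield a flat signal and a false claim of independence. If it goes down, you could invent a dependence.

So it isn't quite ready. In a thymic epithelial line, even brief CBP/p300 degradation can raise doxycycline-induced expression. For stem cells that is only a suspicion, which a quantitative immunoblot of nuclear V5 protein on your exact schedule will settle. If levels match, go ahead. Otherwise, titrate doxycycline in each arm to equal abundance, and confirm the match in the batch used for ChIP. The fly chromatin won't correct unequal protein, and don't divide signal by the blot value, because binding can be saturable or cooperative.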